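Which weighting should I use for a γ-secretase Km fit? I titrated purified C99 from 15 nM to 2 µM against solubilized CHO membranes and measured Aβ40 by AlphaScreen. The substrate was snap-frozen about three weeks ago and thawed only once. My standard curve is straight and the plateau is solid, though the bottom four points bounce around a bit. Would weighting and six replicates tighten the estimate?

Repeat the titration with C99 purified that day, starting reactions as soon as it is eluted, neutralized and quantified. Even a single-thaw aliquot can give erratic low points alongside a healthy plateau, particularly after more than a week at −80°C.

The suspected culprit is aggregated Aβ, which brings beads together on separate molecules and inflates the signal most where product is scarce. Weighting and replication cannot remove that bias. Synthetic peptide does not reproduce it, which explains your straight standards.

The evidence is qualitative and comes from one lab, so check your own samples. Make twofold serial dilutions of the low-substrate reactions and read them promptly. Keep residual C99 below 5 nM where sensitivity permits, and always match it in the standards. Multiply each calculated concentration by its dilution factor. The answers should agree within replicate error, and any frozen stock must pass this test before you trust it.

Then fit the validated points to v = Vmax[S]/(Km + [S]) and quote an apparent Km for Aβ40.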